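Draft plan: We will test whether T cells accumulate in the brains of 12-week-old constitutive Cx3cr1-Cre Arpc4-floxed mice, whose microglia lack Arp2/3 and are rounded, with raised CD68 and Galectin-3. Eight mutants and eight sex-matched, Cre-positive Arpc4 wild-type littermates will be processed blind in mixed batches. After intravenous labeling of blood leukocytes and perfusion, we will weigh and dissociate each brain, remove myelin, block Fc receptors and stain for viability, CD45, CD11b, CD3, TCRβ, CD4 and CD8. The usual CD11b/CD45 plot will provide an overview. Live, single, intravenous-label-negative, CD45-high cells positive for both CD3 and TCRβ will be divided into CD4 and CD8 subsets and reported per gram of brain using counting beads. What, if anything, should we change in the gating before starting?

The mutant microglia are rounded and rich in CD68 and Galectin-3, so they may well have raised CD45 too. On a CD11b/CD45 plot, they could drift into the region usually assigned to infiltrating cells. That would matter if the plot defined your population, but it is only an overview. Your counted cells must carry both CD3 and TCRβ, which microglia should not express.

Could microglia imitate that staining? Fc blocking reduces nonspecific antibody binding, while the viability and singlet gates remove most sticky dead cells and conjugates. Engulfed T cell material is largely hidden from a surface stain. Autofluorescence from loaded lysosomes is the most plausible remaining route, although such cells would have to pass both T cell markers and would tend to lie diagonally on the CD4/CD8 plot instead of forming clean subsets.

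You might be tempted to exclude all CD11b-positive cells anyway. However, some activated T cells express CD11b, so this could discard the very cells you are looking for, particularly in mutants.

Now consider the count. Intravenous labeling and perfusion deal with blood contamination. Beads and brain weight avoid the trap of reporting percentages when microglial numbers may differ. Beads do not correct for cells lost during myelin removal, but blind, mixed batches should spread handling losses across the groups. Cre-positive littermates account for the driver itself.

Constitutive Cx3cr1-Cre can also act outside microglia, including in monocytes and some T cells. That limits any later claim that microglia caused an accumulation, but it does not undermine this way of asking whether one occurred.

I would keep the gating as drafted. When setting the boundaries, use mutant brain for the ordinary CD3 and TCRβ fluorescence-minus-one controls, so that the thresholds reflect the highest background you are likely to meet. I am quite confident that this will separate T cells from altered microglia, because their identity rests on lineage markers that a shift in CD45 does not supply.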